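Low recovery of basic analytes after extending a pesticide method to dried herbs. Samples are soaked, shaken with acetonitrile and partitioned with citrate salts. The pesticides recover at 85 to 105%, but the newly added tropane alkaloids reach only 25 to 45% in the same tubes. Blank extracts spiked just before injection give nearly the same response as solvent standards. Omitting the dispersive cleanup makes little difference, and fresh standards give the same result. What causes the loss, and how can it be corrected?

The likeliest cause is the soak. Citrate buffers at pH 5 to 5.5, where atropine (pKa near 10) and scopolamine (near 7.7) are protonated and probably stay partly in the added water. Your checks rule out suppression, cleanup and standards. Analyzing the diluted aqueous layer should confirm it.

Extract the alkaloids separately, without water. Shake 2.5 g with 20 mL acetonitrile for 30 minutes, then add 1.6 g of your citrate salt mix. The gain may vary by herb, so compare absolute recoveries with and without soaking. Native alkaloids may extract less readily than spikes, so also check contaminated material against the methanol extraction below.

If you need the soak, replace citrate with 4 g magnesium sulfate and 1 g sodium chloride, adding ammonia to reach about pH 9. Check the pH after salting, since magnesium consumes base. Acidify the separated extract promptly to limit hydrolysis. Keep soaking and citrate for the pesticides, as some degrade in base.

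If recovery stays low, skip partitioning and extract with methanol/water/formic acid (60:40:0.4), then dilute or use cation exchange cleanup. Always add deuterated standards before extraction.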